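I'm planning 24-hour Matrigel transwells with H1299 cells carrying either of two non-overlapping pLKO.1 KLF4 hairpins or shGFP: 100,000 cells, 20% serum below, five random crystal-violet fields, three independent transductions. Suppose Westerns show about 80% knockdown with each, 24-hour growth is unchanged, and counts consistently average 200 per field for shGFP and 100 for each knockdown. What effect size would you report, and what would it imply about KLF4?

My first question is whether the counts are near a ceiling. Assuming a standard 24-well insert of about 33 square millimetres and a field of roughly 0.3 to 1 square millimetre, 200 cells per field means around 7,000 to 22,000 cells have crossed. That leaves most of the 100,000 above, and the underside should still be countable. Saturation would in any case tend to shrink the difference. The serum gradient will weaken overnight, but similarly in every arm.

Next I set growth against invasion. H1299 cells double roughly daily, so halving the count through proliferation alone would require almost complete arrest, or substantial death. Unchanged 24-hour growth makes either implausible.

I also wonder about hairpin artefacts. Two non-overlapping sequences would have to produce the same off-target halving while each removing about 80% of KLF4, or shGFP would have to double invasion by itself. Both are much less likely than an effect of the shared target, and consistency over three transductions argues against a peculiar cell population.

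I would report about a 50% reduction in invading cells with each hairpin, or relative invasion of 0.5 against shGFP (100 versus 200 cells per field), with intervals calculated from the three transductions. This implies that KLF4 supports serum-directed Matrigel invasion in H1299 cells, independently of short-term growth. KLF4's tumour-suppressive role in other settings doesn't overturn that, since its effects depend on context. The assay combines attachment, motility and matrix penetration, so uncoated inserts would help if you later want to locate the affected step.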